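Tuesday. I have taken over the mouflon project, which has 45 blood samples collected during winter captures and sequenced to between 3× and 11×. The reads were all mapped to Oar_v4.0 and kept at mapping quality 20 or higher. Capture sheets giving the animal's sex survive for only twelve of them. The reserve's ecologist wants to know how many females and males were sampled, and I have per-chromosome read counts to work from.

The reference is Oar_v4.0, and that changes where I draw the lines. Relative X coverage runs low on it, roughly 0.74 for ewes and 0.42 for rams, possibly because the assembly is incomplete. Human cutoffs of 0.80 and 0.60 would hand the ecologist rams, hardly any ewes and a pile of unknowns. Even the 11× genomes will be affected, because depth cannot cure a systematic shift.

First I'll normalise each chromosome's count by its length and divide X by each autosome in turn. Rx is the mean of the 26 ratios, and SE is their standard deviation over √26.

Before calling anything, I'll plot all 45 values. If there are two modes, I'll locate them with k-means (k = 2) and read the upper one as XX, expecting it to be nearly double the lower. Both cutoffs belong in the gap. My starting rule is XX if Rx − 1.96 × SE > 0.65 and XY if Rx + 1.96 × SE < 0.50, with no call otherwise.

Those numbers lack independent validation, so I'll check the calls against the twelve capture sheets.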